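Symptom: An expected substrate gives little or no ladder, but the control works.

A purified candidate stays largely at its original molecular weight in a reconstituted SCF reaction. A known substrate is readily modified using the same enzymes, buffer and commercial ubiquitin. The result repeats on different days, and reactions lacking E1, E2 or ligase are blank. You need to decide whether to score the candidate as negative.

A ladder forms when ubiquitin is carried from E1 to E2 and then onto a ligase-bound protein. Any tag on the ubiquitin comes along, and its effect can depend on the recipient. His6 can nearly silence one substrate while leaving another fully reactive. All the usual controls may then pass even though the candidate is being underestimated.

**Action**

1. Read the ubiquitin's product sheet. If it is untagged, skip to step 6. If it is tagged, withhold the negative score until you have tried untagged ubiquitin. This is the essential check.
2. Assemble four reactions, covering the candidate and the known substrate with each ubiquitin at 75 µM. Use the same E2 and otherwise identical conditions, with matching no-ligase tubes. An optional Flag-ubiquitin pair helps show whether any inhibition is peculiar to His6.
3. Stop portions with SDS sample buffer at roughly 0, 2, 5, 15, 45 and 90 minutes, and detect with substrate antibodies.
4. Determine the converted fraction, 1 − U(t)/U(0), from unsaturated measurements of the unmodified band U. Take the early ligase-dependent slope as the rate.
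5. Compare the pairs. When untagged ubiquitin helps only the candidate, redo the whole substrate ranking with it. When it helps both proteins about equally, suspect a bad stock or a general tag defect. When it helps neither, continue.
6. Using untagged ubiquitin, try Cdc34 and UbcH5b separately, since E2s can differ in speed and in the products they make. Sluggish UbcH5b reactions may require 1 µM E2 and 150 nM ligase.
7. Verify that the candidate is folded, binds the ligase and carries any modification needed for recognition.

**Cautions**

The size and frequency of tag interference are not established. Surface charge is not a validated predictor, and Flag also needs checking for each substrate. Earlier ligase-dependent positives remain valid in vitro, but revisit weak signals and negatives obtained with tagged ubiquitin.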